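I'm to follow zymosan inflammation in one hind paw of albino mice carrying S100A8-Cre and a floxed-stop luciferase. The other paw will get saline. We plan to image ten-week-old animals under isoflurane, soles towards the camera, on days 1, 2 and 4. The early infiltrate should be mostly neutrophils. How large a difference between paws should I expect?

The camera will see these cells through skin that carries the same transgenes. Whenever a target's surroundings can make the signal too, detection depends on how far the target outshines them, and even plentiful cells can vanish.

Here the soles could be bright on both sides, pulling the ratio towards one and making a strong response look feeble. I have a reason to suspect this. In uveitis, S100A8-Cre gives no reliable difference between the eyes of living mice, even with nearly 80% neutrophils, whereas the broader LysM-Cre does. Exposed skin glows in the S100A8 line and may mask the eye, though that explanation is untested. The ranking may not carry over to paws, so I can't promise any particular difference.

I'll pilot both drivers, imaging before injection and on each planned day. Since background can shift between sessions, I'll subtract the saline paw from the inflamed paw and divide by that session's fur flux. A useful line should rise above baseline and sham values and follow flow cytometry. LysM-Cre is my first candidate, but the cohort goes to whichever shows contrast in the intact mouse.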